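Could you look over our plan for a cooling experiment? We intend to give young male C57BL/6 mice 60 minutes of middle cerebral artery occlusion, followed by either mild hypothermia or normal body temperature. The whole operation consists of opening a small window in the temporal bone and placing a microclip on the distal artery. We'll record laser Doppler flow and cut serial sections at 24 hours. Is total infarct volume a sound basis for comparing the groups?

Yes, it is. Total volume can mislead in mouse filament occlusion, where closing the common carotid, even briefly, can add an infarct in the posterior cerebral artery territory and roughly double the lesion. Results on that differ between labs, so people using filaments should check their own animals for hippocampal and thalamic infarcts. Your operation takes place entirely at the skull. The carotid keeps flowing and no filament passes the origin of the posterior artery, so that problem does not arise.

Randomize the mice, and hold them all at the same temperature until the assigned treatment begins. Use the Doppler trace to confirm that flow falls when the clip goes on and returns when it comes off, with exclusion criteria fixed beforehand. Have someone unaware of the groups outline the infarct on evenly spaced sections. Sum the areas, multiply by the spacing, and correct for swelling against the opposite hemisphere. Report deaths and exclusions for each group, and go ahead with total infarct volume as your primary outcome.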